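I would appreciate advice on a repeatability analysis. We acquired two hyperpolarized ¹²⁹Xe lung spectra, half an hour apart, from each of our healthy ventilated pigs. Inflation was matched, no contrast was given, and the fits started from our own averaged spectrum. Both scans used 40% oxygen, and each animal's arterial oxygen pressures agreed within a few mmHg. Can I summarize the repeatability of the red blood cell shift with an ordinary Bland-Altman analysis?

Yes, you can. Oxygen complicates such comparisons when arterial oxygen pressure differs between scans, because the pig red cell shift appears to fall with rising pressure even in saturated blood. Your pressures matched within each animal, so there is nothing to correct.

Subtract each pig's first shift from its second, and plot the differences against the pair means. Report the mean difference as the bias, with limits of agreement at that mean ± 1.96 standard deviations of the differences. Include confidence intervals and state the ventilation conditions.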